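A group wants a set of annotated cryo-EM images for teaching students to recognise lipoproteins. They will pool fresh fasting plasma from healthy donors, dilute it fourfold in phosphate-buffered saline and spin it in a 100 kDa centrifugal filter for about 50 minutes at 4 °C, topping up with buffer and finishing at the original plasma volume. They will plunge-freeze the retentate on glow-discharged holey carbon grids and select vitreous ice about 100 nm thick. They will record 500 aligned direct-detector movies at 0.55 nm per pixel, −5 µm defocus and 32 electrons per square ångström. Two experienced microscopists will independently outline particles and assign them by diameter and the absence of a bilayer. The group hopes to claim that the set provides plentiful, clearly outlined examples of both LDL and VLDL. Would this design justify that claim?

Fasting plasma contains roughly micromolar LDL particles and tens of nanomolar VLDL. In ice 100 nm thick, that corresponds to dozens of LDL particles and a few VLDL particles per square micrometre. Even with substantial losses, 500 movies should contain plenty of both. A 22 nm LDL particle spans forty pixels, and the dose and strong defocus are reasonable for finding objects of that size. The largest VLDL may be excluded from the ice, and remnants blur the size boundary, but a teaching set can use typical examples.

Clear outlines also depend on what surrounds the particles. A 100 kDa filter retains immunoglobulins, fibrinogen and other large proteins. Albumin is nominally below the cutoff, but it is close enough that much of it commonly stays behind, especially as concentrated plasma fouls the membrane. Topping up removes only what can pass through, and finishing at the original volume undoes the dilution. The retentate could therefore still contain tens of milligrams of protein per millilitre.

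At that concentration, several to a dozen protein molecules would lie in a column of ice as wide as one LDL particle. Protein scatters more strongly than lipid, so these molecules would form a coarse texture over and around a weakly contrasting object. More exposure would not remove this texture, because it is real structure, and strong defocus enhances it too. Larger VLDL should often remain recognisable, while LDL edges would suffer most. Two microscopists could agree on the conspicuous particles while both missing most LDL, leaving a set that teaches students mainly to recognise large lipoproteins.

The design therefore cannot be relied on to justify the claim for both classes. The doubt about LDL is substantial, although its severity depends on how much albumin escapes. The group should replace filtration alone with flotation at a density of 1.063 g/mL followed by buffer exchange, which recovers both classes while leaving most soluble protein behind, and inspect one grid for distinct LDL edges before recording the full set.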